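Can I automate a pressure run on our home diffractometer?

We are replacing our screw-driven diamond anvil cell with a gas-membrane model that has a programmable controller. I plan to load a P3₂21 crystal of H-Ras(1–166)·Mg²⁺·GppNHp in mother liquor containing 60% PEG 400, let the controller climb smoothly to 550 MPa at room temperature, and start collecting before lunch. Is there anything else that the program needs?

It needs an overnight pause. These crystals lose diffraction when compressed continuously past about 300 MPa, yet they can diffract well at 500 MPa and beyond after a night at lower pressure. A membrane drive changes how you apply the force, but your program is still a continuous climb.

Keep your medium and write three segments:

1. Rise to about 200 MPa on the afternoon before collection.
2. Stay there until morning, then check the pressure in the sample chamber.
3. Rise to 550 MPa, take a test image and collect.

Nobody knows why the pause helps. It may give the molecules time to change conformation together, or the lattice may just toughen in concentrated PEG. The schedule is the same either way.

The evidence is qualitative, and neither the shortest useful pause nor the best ramp rate has been worked out. Your controller makes a very slow ramp easy, but that is an unproven substitute, so save it in case the pause fails. If the test image is good, make the two-day program your default.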